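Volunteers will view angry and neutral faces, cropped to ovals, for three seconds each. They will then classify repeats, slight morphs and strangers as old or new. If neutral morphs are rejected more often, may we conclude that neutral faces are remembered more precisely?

Some correct answers here need none of the skill being claimed, and a group that collects more of those looks falsely skilled. A protein interaction predictor can likewise top a ranking by guessing that proteins bind themselves, while finding hardly any new partners.

Your easy successes are morphs of forgotten faces. If neutral faces are retrieved less often, their precision will be exaggerated.

So not yet: "new" covers failed retrieval as well as detected change. With scenes, scoring "similar" instead can reverse the emotional and neutral ranking. For faces that is a suspicion, which you can check.

1. Offer old, similar and new, defined identically for everyone.
2. Include strangers with each expression.
3. For each expression, subtract the "similar" rate for strangers from that for morphs.
4. Claim greater precision only if neutral faces lead on that index.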